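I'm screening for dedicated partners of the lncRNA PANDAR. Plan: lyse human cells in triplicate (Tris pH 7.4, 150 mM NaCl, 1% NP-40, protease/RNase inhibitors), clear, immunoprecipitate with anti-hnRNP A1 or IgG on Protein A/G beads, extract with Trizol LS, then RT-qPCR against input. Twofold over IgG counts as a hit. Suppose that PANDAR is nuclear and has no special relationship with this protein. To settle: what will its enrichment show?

Let's start with what makes RNA immunoprecipitation informative. It works best for a selective protein in a stable particle, such as a snRNP, where a few RNAs come down and most stay behind. Reading enrichment over IgG as partnership relies on an ordinary RNA behaving the same in both tubes. IgG, however, only measures sticking to antibody and beads.

Now we put hnRNP A1 in that picture. It is among the most abundant nuclear RNA-binding proteins, recognises short, common UAG-containing motifs and spreads along transcripts. PANDAR is roughly 1.5 kb long, so chance alone gives it around twenty UAGs. With RNA kept intact, one bound protein can bring down the whole transcript, and without crosslinking, further binding can occur in the lysate. At 150 mM salt, much of this will survive.

How much do we need to cross the threshold? Twofold is just one qPCR cycle. If, for illustration, IgG recovers 0.02% of input, we need only 0.04% with the antibody. A general nuclear RNA-packaging protein could readily recover a percent or so.

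We might worry that NP-40 leaves nuclear material in the pellet. We will lose some chromatin-bound RNA, but soluble hnRNP complexes do escape, and both pull-downs start from the same cleared lysate. Provided PANDAR is detectable in that input, this mainly lowers yield and leaves the enrichment.

So we should expect PANDAR to score as a reproducible hit, well over twofold and plausibly tenfold or more as a rough estimate, despite having no special relationship with hnRNP A1. To look for a dedicated partner, we should measure several unrelated nuclear RNAs of similar length and abundance in the same eluates, and compare with another general RNA-binding protein. Here, PANDAR's percent recovery should fall among those of the control RNAs.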